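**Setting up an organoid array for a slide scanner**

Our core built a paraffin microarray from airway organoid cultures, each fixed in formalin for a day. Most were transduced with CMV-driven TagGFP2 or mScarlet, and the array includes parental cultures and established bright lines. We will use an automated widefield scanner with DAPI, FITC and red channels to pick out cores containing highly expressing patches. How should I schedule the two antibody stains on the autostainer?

**Top answer**

Book the scanner first. It can detect surviving reporter fluorescence just as a manual widefield microscope can, and both proteins can stay visible in wax-processed cells when plentiful. The autostainer's heated retrieval could erase that signal.

Take one slide, melt its wax briefly near 60°C, and run it through two xylenes, 95% ethanol, 75% ethanol and water at about three minutes apiece. Coverslip with aqueous DAPI antifade and scan promptly, focusing on nuclei. Turn off per-core autoexposure and lock each channel just below saturation on the brightest cells. Select patches with cellular outlines that clearly outshine the parental cores. In these single-reporter cultures, objects bright in both colours are likely autofluorescence.

Hold back the next slide for antibodies, which you will need for faint or blank cores before calling them negative.

Survival varies from lab to lab, and the qualitative support comes from mouse lung, so brightness in culture is no promise. For this first array, stain the adjacent slide and compare your established lines. Matching patterns support direct scanning, while many antibody-only cells reveal undercounting.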